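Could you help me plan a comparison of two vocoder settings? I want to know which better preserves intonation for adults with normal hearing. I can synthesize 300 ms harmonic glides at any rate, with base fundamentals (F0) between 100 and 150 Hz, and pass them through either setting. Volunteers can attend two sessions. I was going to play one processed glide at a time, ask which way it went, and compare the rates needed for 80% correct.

The most valuable change is to have volunteers pick the odd sound out of three. Given a lone glide, adults rely heavily on its overall height, whether or not you randomize F0. A fast fall beginning far above 150 Hz may therefore be called a rise. If your settings convey height differently, that bias could pass for a difference in glide sensitivity.

Start each trial by drawing a single base. Set the top frequency to base × 2^(0.3r), where r is in octaves/s, and synthesize a rise and a fall between those endpoints. Process both with the same setting. Present one, chosen randomly, and then both in shuffled order, separated by 300 ms silences. Ask whether the second or third sound was unlike the first. Keep level variation within ±3 dB so that loudness does not draw answers.

Give practice at 11 octaves/s until a 20-trial block reaches 80%. If several blocks fail, offer 21, but go no steeper.

For each setting, in counterbalanced order, mix rates doubling from 0.17 to 11 octaves/s, with ten trials for every rate and direction. Then move the range to bracket the listener's transition. Degraded pitch cues may require much steeper glides.

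Fit rising and falling targets with separate Weibull functions of log rate, weighting by trial count. Use Gaussian priors of 50 ± 10% on the floor and 0 ± 30% on lapses. Apply the inverse normal transform to both fitted accuracies and add them to obtain d′. Compare settings within listeners at d′ = 0.77, about 65% correct, and state this definition. Your 80% point could lie on a plateau. List curves that never cross as unmeasurable.

This approach has a small evidence base, so pilot it with your vocoders. Check that the directions do not trend oppositely with base F0 and that steep falls do not deteriorate. Describe the outcome as discrimination, since success does not require naming the direction.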